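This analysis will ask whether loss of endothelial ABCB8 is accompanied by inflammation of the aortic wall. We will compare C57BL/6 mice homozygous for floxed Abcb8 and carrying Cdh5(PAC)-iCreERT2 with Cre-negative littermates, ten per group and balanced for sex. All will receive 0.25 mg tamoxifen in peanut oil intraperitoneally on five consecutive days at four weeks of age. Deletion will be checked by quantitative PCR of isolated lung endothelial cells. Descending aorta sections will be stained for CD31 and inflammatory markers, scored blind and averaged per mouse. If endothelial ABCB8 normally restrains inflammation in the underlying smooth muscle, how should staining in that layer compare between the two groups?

CreERT2 recombines floxed DNA in cells that express it while tamoxifen is present, and the Cdh5 promoter directs that expression to endothelium. Deletion in smooth muscle would confuse the interpretation, but it would require appreciable Cdh5 activity in medial cells during dosing. By four weeks, the aortic media is an established, separate lineage that does not normally express VE-cadherin, so such deletion is too unlikely to alter the reading. Both groups receive tamoxifen and oil, so their effects are shared.

If endothelial ABCB8 restrains inflammation in the underlying muscle, **medial staining for inflammatory markers should be stronger or more extensive in Cre-positive mice** than in their Cre-negative littermates. CD31 will outline the endothelium so that it can be excluded from the medial score. We will compare the ten per-mouse averages in each group, accounting for sex, and report the difference with its confidence interval. With deletion confirmed in lung endothelial cells, higher scores will support the conclusion that endothelial ABCB8 loss promotes inflammation in the adjacent smooth muscle.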